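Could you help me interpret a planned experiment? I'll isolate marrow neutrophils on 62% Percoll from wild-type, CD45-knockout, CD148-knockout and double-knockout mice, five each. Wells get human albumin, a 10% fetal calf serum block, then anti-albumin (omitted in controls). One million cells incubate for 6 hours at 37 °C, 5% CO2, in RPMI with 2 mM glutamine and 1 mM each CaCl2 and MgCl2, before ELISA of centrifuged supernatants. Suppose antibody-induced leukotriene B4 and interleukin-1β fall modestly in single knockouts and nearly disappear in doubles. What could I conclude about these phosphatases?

Immobilized albumin–antibody complexes activate neutrophil Fcγ receptors, which signal through Src-family kinases and Syk. Both CD45 and CD148 can remove the inhibitory phosphate from those Src kinases. Leukotriene B4 is then made on demand, starting within minutes, while interleukin-1β accumulates over hours.

Could unequal survival over six hours mimic your pattern? Double-knockout cells would have to die almost completely, and very early, to erase the leukotriene response, whereas most marrow neutrophils survive an incubation this short. Leakage from dying knockouts would tend to raise interleukin-1β, and leakage from wild-type cells wouldn't explain their leukotriene, which isn't stored. Survival differences are therefore an implausible explanation for losing both.

You could conclude that CD45 and CD148 are positive, largely redundant regulators of immune-complex-induced leukotriene B4 and interleukin-1β release. Either supports much of the response alone, but at least one is needed for nearly all of it. Impaired Src-family activation is the likely mechanism, although these ELISAs don't locate the affected step.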